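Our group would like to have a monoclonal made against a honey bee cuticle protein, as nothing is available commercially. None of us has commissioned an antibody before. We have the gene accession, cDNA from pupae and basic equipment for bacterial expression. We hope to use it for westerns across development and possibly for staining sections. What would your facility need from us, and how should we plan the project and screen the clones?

To get started, we would need the accession, your intended applications and fixation method, the stages you want to study, and your budget and deadline. I would plan on immunizing mice with a recombinant fragment, with peptides coupled to KLH as the fallback if expression fails or close relatives leave little unique sequence.

Let us review the antigen together before you clone. Cuticle proteins often belong to large families, so omit the signal peptide and avoid conserved chitin-binding domains and shared repeats. If the gene has several transcripts, translate them and align the proteins against the entire fragment, since differently named isoforms can be identical or share part of a variable region. To follow them all across development, keep the fragment within shared sequence, as even a short extension into a spliced region can yield clones that miss some forms.

Allow roughly six months, in these stages:

- Clone and sequence the fragment from your pupal cDNA, then express it with a His tag. Aim for 2 to 3 mg at about 1 mg/mL and at least 85 to 90% pure. Inclusion bodies are usually fine for a western antibody, but agree the final buffer with us.
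- Immunizing three to five mice takes two to three months. Test their sera against pre-immune bleeds on bee extracts, so that we fuse from a mouse that recognizes the real protein.
- After fusion, screen by ELISA against the antigen carrying a different tag, and exclude clones that bind an unrelated His-tagged protein or the closest paralog.
- Test the best 20 to 40 supernatants on westerns and sections straight away, since ELISA strength predicts neither well. You may need a different clone for each.
- Subclone, isotype and freeze three to five winners. Confirm specificity by RNAi or mass spectrometry of the immunoprecipitated protein if possible. If any isoform contains only part of the antigen, express it with a tag and blot with both the clone and an anti-tag antibody to see whether it is recognized.

Start collecting staged tissue now, because brood is seasonal and hybridomas need decisions within days. Work out extraction early too, using SDS or 8 M urea on dissected integument. Cuticle proteins can become cross-linked as the cuticle hardens, so a fading band may reflect poorer extraction. Cuticle also autofluoresces, making far-red detection and secondary-only controls worthwhile.

If westerns turn out to be all you need, an affinity-purified rabbit polyclonal is cheaper and quicker, though the supply is finite.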